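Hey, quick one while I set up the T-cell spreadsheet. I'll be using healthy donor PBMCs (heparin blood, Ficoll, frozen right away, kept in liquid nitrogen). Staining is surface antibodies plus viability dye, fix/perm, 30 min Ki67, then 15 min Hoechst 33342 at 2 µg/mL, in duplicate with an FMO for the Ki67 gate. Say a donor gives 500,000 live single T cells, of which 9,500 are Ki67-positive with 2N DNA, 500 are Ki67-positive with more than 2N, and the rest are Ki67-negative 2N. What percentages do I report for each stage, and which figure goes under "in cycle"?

The denominator is all 500,000 live single T cells, of which 490,000 are Ki67-negative with 2N DNA and 10,000 are Ki67-positive.

Freezing and thawing could preferentially remove dividing cells. However, healthy blood T cells are overwhelmingly resting, and promptly frozen cells generally retain Ki67 and DNA staining well. Even losing half of the cells above 2N would mean a true Ki67-positive total of about 2.1% instead of 2.0%, leaving the interpretation unchanged.

Ki67 also lingers after mitosis, so some positive 2N cells may have recently divided and be returning to rest. This makes G1 an operational label and means that the total is not a division rate, but it does not alter the conventional classification.

The figures to report are 98.0% G0 (Ki67-negative, 2N), 1.9% G1 (Ki67-positive, 2N) and 0.1% S/G2/M (Ki67-positive, above 2N). The "in cycle" entry is 2.0%, defined as all Ki67-positive cells, or G1 plus S/G2/M. The 0.1% belongs in its own column as the fraction that has begun or completed DNA replication, equal to 5% of the Ki67-positive cells.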